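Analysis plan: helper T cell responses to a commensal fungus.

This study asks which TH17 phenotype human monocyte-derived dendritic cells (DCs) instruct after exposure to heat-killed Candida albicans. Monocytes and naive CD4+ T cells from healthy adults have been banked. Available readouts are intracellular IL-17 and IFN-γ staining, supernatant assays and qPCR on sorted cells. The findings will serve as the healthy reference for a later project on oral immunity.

**Primary comparison.** We will compare 3 h with 48 h of DC priming within each donor, including unstimulated controls. Co-cultures will run at 1:1 for five days before restimulation. A single same-day setup could give the opposite phenotype to long priming, because dectin-1 needs many hours to induce the integrin αvβ8 that helps activate TGF-β. T cells that start without this signal tend toward IFN-γ production. Recruiting more donors would merely reproduce the bias.

**Endpoints.** The co-producer fraction is IL-17+IFN-γ+ cells divided by all IL-17+ cells. We anticipate a clear majority with short priming and roughly a fifth with long priming. Total IL-17+ frequency will be tabulated separately, as it may not change.

**Tests of cause.** Short-primed co-cultures will be run with and without active TGF-β1 at 20 ng/ml, and long-primed ones with and without anti-TGF-β receptor II at 5 µg/ml. We will attribute the difference to TGF-β if supplementation lowers the fraction and blockade raises it.

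**Adequacy of priming.** Reporter cells will measure active TGF-β at 3, 8, 16, 24 and 48 h. This check is needed because 48 h rests on limited evidence and is not an established optimum. ELISA after acid treatment is unsuitable because it also counts latent cytokine.

**Supporting markers.** Sorted IL-17+ cells will be assayed for a non-pathogenic signature (IL10, MAF, PTGDS) and a pathogenic one (IFNG, TBX21, IL1R1, CXCL3). GM-CSF separates these less clearly and will not determine classification.

**Contingency.** Persistent co-production after long priming will prompt checks for blocked type I interferon signaling or excess IFN-β. Either prevents TGF-β activation, while a reduced IL-17+ total would point toward excess.

**Reporting.** Each conclusion will name its priming duration. We will neither call the 3 h outcome characteristic of Candida nor infer pathogenicity in vivo from transcripts.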